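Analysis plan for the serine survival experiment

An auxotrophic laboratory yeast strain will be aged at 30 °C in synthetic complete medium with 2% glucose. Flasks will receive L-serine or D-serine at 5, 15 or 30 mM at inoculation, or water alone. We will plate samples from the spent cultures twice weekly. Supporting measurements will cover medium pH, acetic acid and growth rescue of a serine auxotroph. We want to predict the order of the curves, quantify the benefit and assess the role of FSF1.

We predict L > D ≈ water at 5 mM, and L > D > water at 15 and 30 mM. The D-serine gain should level off while the L-serine gain keeps rising. Treating D-serine as the baseline would therefore understate the benefit at both upper doses.

The primary analysis will report three differences in mean lifespan per dose, each with a confidence interval based on independent flasks:

- L minus water will measure the whole benefit.
- D minus water will measure the activity of D-serine.
- L minus D will measure the stereospecific advantage.

We will keep the D-serine and water groups separate even if D-serine neither rescues growth nor alters pH, since survival can improve without either change. Acetic acid will be analysed separately from pH.

The FSF1 deletion will be compared with its own water control at every dose, because 30 mM can conceal a dependence visible at 5 mM. Glucose restriction will test whether its lifespan remains extendable.

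These predictions rest on one strain and medium and concern order only. An osmolarity-matched control will assess osmotic effects.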